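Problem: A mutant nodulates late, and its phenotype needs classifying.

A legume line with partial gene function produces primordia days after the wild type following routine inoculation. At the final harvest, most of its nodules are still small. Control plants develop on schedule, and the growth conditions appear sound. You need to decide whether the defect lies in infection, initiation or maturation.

Most people first repeat the experiment with more plants and the same culture. That reproduces any contribution from the strain. A suboptimal partner can add days to a weak mutant's early lag and conceal later defects while leaving the controls on time.

1. Obtain a highly compatible strain. If none is known, rank candidates by wild-type shoot dry weight on low nitrogen.
2. Set up mutant and wild type with each strain, old and new, on the same day and at the same cell density.
3. Check curling and threads with marked bacteria around day 3. Record primordia, white nodules and pink nodules around days 4, 10 and 18, adjusted for your host.
4. Test whether the mutant's shortfall relative to wild type changes between strains.
5. If the new strain relieves the lag, look for later faults in the pink fraction, acetylene reduction and nodule sections.

Classify the allele by the defects common to both strains, and label the others strain-dependent. This effect is documented only narrowly, so your delay may persist. If no second strain is available, name yours, mention any known poor compatibility, and leave the stage unassigned.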